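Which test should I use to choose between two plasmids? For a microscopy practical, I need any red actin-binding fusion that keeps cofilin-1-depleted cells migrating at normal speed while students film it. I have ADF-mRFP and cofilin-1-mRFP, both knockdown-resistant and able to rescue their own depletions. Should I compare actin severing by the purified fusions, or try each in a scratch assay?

You'd be asking a tagged protein to do its relative's job, and a tag can weaken one function while sparing another. ADF-mRFP may well fail here even though native ADF would succeed. That would mislead anyone who took the failure as proof that the paralogs have distinct roles.

Your question, though, concerns the fusions themselves, since those are what the students will film. One that fails is unsuitable whether the tag or the protein is to blame.

Go with the scratch assay, which measures the behaviour you need. Put each fusion into depleted cells, compare with unrescued and control cells, and keep whichever comes closest to normal speed.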